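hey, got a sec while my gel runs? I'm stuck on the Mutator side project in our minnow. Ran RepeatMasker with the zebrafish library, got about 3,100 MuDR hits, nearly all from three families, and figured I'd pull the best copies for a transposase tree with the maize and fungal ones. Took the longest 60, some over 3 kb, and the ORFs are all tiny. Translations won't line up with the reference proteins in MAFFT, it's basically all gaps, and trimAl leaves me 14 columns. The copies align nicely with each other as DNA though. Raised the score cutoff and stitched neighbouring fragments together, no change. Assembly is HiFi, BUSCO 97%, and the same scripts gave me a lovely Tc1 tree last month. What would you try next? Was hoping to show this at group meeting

I'd check whether those three families are Mutator at all. RepeatMasker copies its labels from the library, and Repbase's zebrafish MuDR entries lack a recognisable Mutator transposase, so they're probably mislabelled. That would explain good DNA alignments with no protein match. Score cutoffs and stitching wouldn't help with that.

Libraries change, so while the gel runs, put a few copies from each family and the three zebrafish consensuses through blastx against RepeatMasker's RepeatPeps.lib. Remove any vertebrate MuDR entries first so the labels can't confirm themselves. Mutator hits broken across frames by stops and indels suggest decayed copies, and a majority consensus of 20 or so per family may restore the ORF. Hits to something else suggest a mislabelled library entry. With no hits, they could still be non-autonomous, so look for terminal inverted repeats and 8 to 11 bp target site duplications, but leave them unconfirmed unless those link them to a family with a verified transposase.

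For the tree, run tblastn against the whole assembly at an E-value of 1e-5, using MURA, your fungal proteins and, especially, invertebrate MULE transposases from RepeatPeps. That also finds families the zebrafish DNA library missed. Merge nearby hits, take about 3 to 5 kb either side, and predict the proteins with GeneWise or miniprot. Mutator transposase genes can have introns, so a plain ORF finder that worked for Tc1 may fail even on intact copies.

Keep those covering most of the MULE catalytic domain (Pfam PF10551), cluster at about 80% identity, and take one representative each. Align just the DDE region with MAFFT L-INS-i, since the rest barely aligns across kingdoms. Drop any whose catalytic residues don't line up, trim gently with trimAl -gt 0.5, and run IQ-TREE. A handful of minnow sequences is plenty.

If nothing turns up, try the Pfam profile on a six-frame translation of the genome, then related minnows. It's unclear whether vertebrates have true MULEs, so you may find none. Check that your search detects a known, divergent MULE left out of your queries, then report "none confirmed" (which doesn't prove absence) and footnote the 3,100 raw hits. For group meeting, a cartoon of the three families with the label check and a divergence plot would make a good slide even without a tree.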